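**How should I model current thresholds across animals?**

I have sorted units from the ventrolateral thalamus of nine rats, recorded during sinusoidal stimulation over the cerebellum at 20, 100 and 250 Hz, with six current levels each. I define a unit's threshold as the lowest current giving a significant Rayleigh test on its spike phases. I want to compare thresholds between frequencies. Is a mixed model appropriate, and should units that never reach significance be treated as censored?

**Best answer**

A censored model with units nested in rats is reasonable, but rebuild the thresholds first. Some of your censored units may be tightly entrained. Thalamic cells often fire at two opposite phases of cerebellar stimulation, probably because Purkinje cells facing different ways take turns being excited. Rayleigh sums phase vectors, so those groups cancel. This is commonest around the most effective frequencies, which could make your best setting appear to need the most current.

For every unit, frequency and current, draw the phase histogram. From its N phases, calculate the locking values PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. The second brings opposite peaks together. Redefine threshold as the lowest current where the larger value passes 4.2/√N.

That cutoff is deliberately strict, as independent, unlocked spikes exceed 2.3/√N about 1% of the time and you are testing eighteen conditions per unit. Bursts can raise the chance level, so estimate yours with false cycle lengths unrelated to the stimulus or its harmonics. Then fit your model, and see whether the ordering of frequencies survives other cutoffs.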